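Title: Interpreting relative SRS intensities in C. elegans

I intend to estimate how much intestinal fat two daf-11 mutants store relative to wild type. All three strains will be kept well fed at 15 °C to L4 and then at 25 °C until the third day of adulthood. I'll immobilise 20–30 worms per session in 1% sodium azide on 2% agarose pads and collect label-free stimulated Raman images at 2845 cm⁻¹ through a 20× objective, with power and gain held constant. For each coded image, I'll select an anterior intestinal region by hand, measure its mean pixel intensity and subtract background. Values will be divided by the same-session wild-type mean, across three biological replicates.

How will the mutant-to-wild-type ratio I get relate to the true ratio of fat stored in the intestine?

Let's start with the fat, which is mostly triglyceride in intestinal droplets. Some is burned and some leaves as yolk, but different export between strains genuinely changes what remains stored. Azide stops the worm without extracting anything, and with prompt imaging we lose little. We also have no dye uptake or fixation step to leave droplets behind.

Next, we turn fat into signal. At 2845 cm⁻¹, SRS is linear in CH₂ concentration, so could we be counting something else? Membranes, yolk and protein all contribute, and subtracting an off-worm background won't remove them. However, droplets are densely packed acyl chains and should dominate in a well-fed adult intestine. As a rough illustration, if a fifth of the wild-type signal is an unchanging non-storage contribution, a true twofold increase reads as 1.8-fold. Inventing a large difference would take a major change in those weaker sources, provided we keep embryos and body-cavity yolk outside our outline.

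Then we average over the anterior region, leaving behind the remaining intestine and its volume. A mutant with a fifth less intestinal volume would hold a fifth less fat at equal intensity. That matters for small differences in total fat, but nothing here suggests enough shrinkage or redistribution to overturn a clear one. Finally, dividing by same-session wild type cancels the shared instrument response.

So we should get a good approximation of the true ratio of intestinal fat per unit volume, in the right direction and probably slightly compressed towards one. It also approximates the total-fat ratio when intestinal sizes are similar.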